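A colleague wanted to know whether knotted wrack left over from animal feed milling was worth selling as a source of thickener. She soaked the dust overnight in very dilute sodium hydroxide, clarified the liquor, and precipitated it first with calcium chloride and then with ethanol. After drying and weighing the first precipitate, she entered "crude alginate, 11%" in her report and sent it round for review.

Such precipitates form even when weak alkali has dissolved little alginate, because calcium is unselective. Hers might contain more fucose than mannuronic acid and overstate alginate severalfold, although only analysis can settle this for wrack. She should hydrolyse both washed precipitates beside a known alginate and measure their sugars by anion-exchange chromatography, since alginate can also reach the ethanol step. Each contains alginate equal to dry mass × 0.907 × the summed, recovery-corrected mannuronic and guluronic acid fractions. Meanwhile, her entry should read "CaCl₂-precipitated solids, alginate content undetermined".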